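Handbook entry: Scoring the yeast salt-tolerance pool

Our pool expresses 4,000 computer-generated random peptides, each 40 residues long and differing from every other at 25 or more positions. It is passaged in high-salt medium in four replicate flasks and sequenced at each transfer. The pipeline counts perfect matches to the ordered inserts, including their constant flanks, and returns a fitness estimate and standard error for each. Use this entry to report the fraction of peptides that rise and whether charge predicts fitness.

1. Establish what a row represents, because intervals assume independent units. Mutation or biased construction can fill a random library with near-identical relatives that pass read filters and recur in every flask. Such data must be clustered and counted by family. Our inserts are at least 25 residues apart, and only perfect matches are counted, so mutants cannot add rows.

2. Keep each peptide as its own unit. Grouping close relatives would return only singletons.

3. Divide the number of significantly rising peptides, k, by the number passing the read threshold, n. Give a binomial interval based on k and n, since each row is a separate draw.

4. Regress fitness on charge with weights of 1/SE², so that precise measurements count for more. No family term is needed.

5. Report n alongside the 4,000 ordered. Harmful peptides may have dropped below the threshold, so the rate describes detectable peptides.

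6. Describe hits as beating the pool average, because a harmless peptide can rise without conferring salt tolerance.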